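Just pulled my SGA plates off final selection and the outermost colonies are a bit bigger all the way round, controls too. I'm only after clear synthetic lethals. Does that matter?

No, not for clear synthetic lethals. That's the usual edge effect: the outer colonies have fewer neighbours competing for nutrients, so they grow larger. An even rim that includes the controls is just what you'd expect, and a dead double mutant will still be dead there.

Go ahead and photograph the plates now, before slow growers catch up. Compare each position with the same position on your control query plate, looking for little or no growth where the control is healthy. A sick double mutant can look slightly better on the edge, so if you later want those weaker hits, run the images through SGAtools, which corrects for position. Next time, a border of a neutral strain, two colonies deep, will absorb most of the effect if your array doesn't already have one.

When you make your list, set aside genes within roughly 50 kb of the query locus, since linkage makes those double mutants scarce and mimics lethality. That run of missing colonies is also a handy sign that selection worked. Drop strains that are barely growing on the control, and be wary of those with mating or sporulation defects, or auxotrophies your medium doesn't cover.

Keep the hits that appear in most replicates and confirm them by random spore analysis, or by dissecting about 10 to 20 tetrads for the ones you care most about. Hold on to the sporulation plates at 4°C, as you can pick straight from them and save repeating the crosses.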